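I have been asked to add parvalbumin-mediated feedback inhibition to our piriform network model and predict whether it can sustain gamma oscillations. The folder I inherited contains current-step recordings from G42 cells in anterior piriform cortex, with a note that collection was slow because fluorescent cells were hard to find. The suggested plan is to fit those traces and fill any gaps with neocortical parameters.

My gamma prediction depends on what these cells are. Such scarce labeling may mean that G42 selects another type here. Piriform G42 cells tend to adapt, peak near 70 Hz and have time constants around 20 ms, about four times those of local PV cells. Fitting them would make my inhibition too sluggish, and adding neocortical parameters would mix two types. I will obtain piriform PV-Cre recordings, z-score both sets' intrinsic properties together and apply Ward's clustering. If they separate, I will build the PV population from PV-Cre data alone.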